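Many preparations have a best intensity, beyond which further treatment costs product. Two things I have been reading show this by different routes.

Frozen shrimp digestive gland sheds its nuclei simply on thawing in buffer. Adding the customary detergent can wreck them, probably because they are already unprotected, and the poor harvest then resembles incomplete release.

Bacteria receiving an editing plasmid by mating can die when surplus donors keep engaging them. Counting the edited fraction of survivors conceals those deaths, so the total number of edited cells is what matters.

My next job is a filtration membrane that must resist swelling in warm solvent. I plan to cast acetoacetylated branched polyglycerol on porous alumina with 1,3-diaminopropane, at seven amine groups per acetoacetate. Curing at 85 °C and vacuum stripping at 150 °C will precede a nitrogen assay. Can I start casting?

I have also picked an abundant dose untested, and abundance can favour the wrong outcome. My diamine matches the detergent and the donors, while my nitrogen assay, like the edited fraction, could hide the loss. I expect a lower glass transition temperature (Tg), and probably a looser membrane.

Unlike the detergent, my reagent cannot be omitted, so I must meter it. In excess, half-attached diaminopropane seems to wrap onto its own enamine, leaving a six-membered aminal that neither crosslinks nor strips away. Tg tops out near stoichiometry and sinks while nitrogen still looks right, whereas longer diamines hold steady. I will first cast at 1.0, 1.2, 1.5, 2 and 2.5, add a long-diamine control, and select by Tg and swelling.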